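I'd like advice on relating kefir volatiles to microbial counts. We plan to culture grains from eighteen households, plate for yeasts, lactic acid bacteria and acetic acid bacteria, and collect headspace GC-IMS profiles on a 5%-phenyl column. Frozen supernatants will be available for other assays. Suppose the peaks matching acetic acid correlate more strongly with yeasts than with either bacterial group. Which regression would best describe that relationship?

Ethyl acetate and diacetyl, both possible in yeasty kefir, can jointly pass for three acetic acid peaks. They do on one setup, which can also overlook the acid at hundreds of mg/L. Your correlation could therefore concern aromas. Findings vary by lab, with no inherent fault in your column type, so verify identities before modelling.

Measure acetate in the supernatants and run individual standards of all three compounds. When comparable kefirs with no less acid lack the peaks, provisionally reassign only the ones your aroma standards match. Also compare one sample against a pH-matched portion with doubled acid. If diacetyl overlaps, raise the drift tube to about 120 °C, provided it is rated for that, and redo the standards. Try a polar column for persisting overlap.

Is this certain to work? You can trust that a peak unmoved by added acid isn't measuring it, and that heat shortens diacetyl's drift time. The exact temperature may not carry over, and the column is only worth trying. Regress counts against assayed acetate now, adding headspace peaks as you verify them.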